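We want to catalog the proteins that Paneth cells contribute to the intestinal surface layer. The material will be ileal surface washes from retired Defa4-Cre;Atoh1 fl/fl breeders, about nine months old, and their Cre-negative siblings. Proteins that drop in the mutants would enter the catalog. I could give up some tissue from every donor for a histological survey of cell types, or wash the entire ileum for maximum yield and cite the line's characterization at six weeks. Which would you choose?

Give up the tissue. A description of six-week-old mice cannot tell you which cells are secreting into your samples at nine months. In this cross, Paneth cell loss expands with age to all secretory cells of the small intestine, while colonic secretory specification is preserved. You should plan for that from around five months. Goblet cell products such as MUC2 could therefore fall sharply and enter your catalog as Paneth proteins, and extra yield would do nothing to expose the mistake.

I would proceed as follows.

1. Pair the mutants with Cre-negative littermates, matching any disease genotype.
2. Before washing, fix a short piece of ileum next to the sampled segment, plus a piece of colon, from each donor. Colon alone will not do, because it keeps its goblet cells even when the ileum has none.
3. Stain both groups in one batch with Alcian blue/PAS and for lysozyme. Add chromogranin A for enteroendocrine cells and DCLK1 for tuft cells.
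4. Count each lineage by region before running the mass spectrometer. Missing Paneth cells with normal numbers of the other three indicate selective ablation. Goblet depletion restricted to mutant ileum indicates the wider loss. Similar depletion in the siblings sends you to check inflammation, aging or the stain.
5. Confirm Paneth-specific candidates in a second ablation model, such as mice with a Defa4-Cre-activated diphtheria toxin A allele. Survey those donors too, since they carry the same driver.

If you can, set aside some younger mice now and examine them in the same way when you collect their washes, because youth alone does not establish selectivity.

Build the Paneth catalog from donors whose other lineages are intact. If the retired breeders show broad depletion, report their data separately as proteins that depend on small intestinal secretory cells.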